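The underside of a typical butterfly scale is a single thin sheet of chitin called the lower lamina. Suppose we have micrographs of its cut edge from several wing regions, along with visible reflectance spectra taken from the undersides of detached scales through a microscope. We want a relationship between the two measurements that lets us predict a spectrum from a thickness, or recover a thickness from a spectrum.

The essential step is to calibrate the optical calculation against real scales, because their peaks and troughs tend to occur at wavelengths 40–80 nm longer than theory gives. Following the light shows where this correction enters.

Light reflects from both faces of a sheet of thickness d and index n ≈ 1.56. At internal angle θ, the optical paths differ by 2nd·cosθ. One reflection reverses phase, so maxima satisfy λ = 2nd·cosθ/(m + ½) for integer m.

The sheet is curved, so obtain d by tilting the stage until the visible face changes from upper to lower at the measurement site. Collect twelve or more values over three scales, treating cover and ground scales separately.

The spectrometer sums many thicknesses and angles, so average the calculated spectrum over both. For d = 225 nm, the m = 1 peak is 468 nm, which a numerical aperture of 0.5 shortens by about 2.5%, to 456 nm.

Here theory runs out. Residual tilt of 5° conceals only about 1 nm of thickness, allowing for metal coating moves the prediction further blue, and matching by index requires an implausible 1.75. The remaining term is empirical, and its cause is unknown:

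λ(predicted) = λ(averaged) + Δ, with Δ initially 40–80 nm.

Our example therefore becomes roughly 495–535 nm. In reverse, subtract 20–25 nm from a spectrally fitted thickness to estimate the sectioned value.

These figures rest mainly on nymphalids and one setup, covering 90–260 nm laminae at 400–700 nm, and findings elsewhere are mixed. Determine your own offset, in either wavelength or thickness, from paired measurements at several thicknesses, then test it on withheld specimens. Investigate irregular offsets or disagreeing shapes, using index-matched oil to suppress interference and expose pigment.

The relationship is untested for multilayers and ridge reflectors and does not give whole-wing color. Steep thickness gradients may erase the peak altogether.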